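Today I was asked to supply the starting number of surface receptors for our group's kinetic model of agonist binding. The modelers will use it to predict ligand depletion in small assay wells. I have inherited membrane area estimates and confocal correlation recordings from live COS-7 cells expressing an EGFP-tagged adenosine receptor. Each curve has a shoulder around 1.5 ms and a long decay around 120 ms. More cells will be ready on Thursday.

Most people would first absorb the shoulder into a blinking exponential and scale the particle number up to the whole membrane. But my focus is about 2 µm deep, and receptors moving on internal membranes could make that shoulder. I would be giving the modelers binding sites that are not on the surface.

I will use G = P·[(1 − f)M + fC]/N + G∞, with apparent particle number N and offset G∞. The membrane term is M = 1/(1 + τ/τslow). The cytoplasmic term is C = 1/[(1 + τ/τfast)√(1 + τ/(s²τfast))], with s fixed at the calibrated axial-to-lateral ratio. Photophysics goes in P = 1 − T + T·exp(−τ/τT), with τT started at 7 µs and confined to microseconds.

Thursday's priority is recording with the pinhole twice as wide. If the shoulder moves later, I will scale up only the slow share, 1 − f. If it stays put, blinking was right after all.

That share is a molecular fraction only at equal brightness, so the modelers should vary my number and see whether their depletion prediction survives.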